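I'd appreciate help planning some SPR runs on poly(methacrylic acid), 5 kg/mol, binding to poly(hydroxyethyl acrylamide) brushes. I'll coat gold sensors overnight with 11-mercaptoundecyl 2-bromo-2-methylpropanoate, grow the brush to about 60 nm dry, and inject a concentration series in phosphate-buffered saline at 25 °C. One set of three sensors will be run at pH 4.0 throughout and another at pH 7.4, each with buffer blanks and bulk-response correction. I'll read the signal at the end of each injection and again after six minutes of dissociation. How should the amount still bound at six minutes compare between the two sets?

Much more PMAA should remain bound at pH 4.0. Expect a clear, concentration-dependent signal that decays only partly over six minutes, while the pH 7.4 sensors should be at or near baseline, both at the end of injection and after dissociation.

The difference comes from the ionization of PMAA. At pH 4.0, most of its carboxyl groups are protonated and can hydrogen-bond to the amide and hydroxyl groups of the brush. Each contact is weak, but a 5 kg/mol chain has roughly 58 monomers and can make many at once. Leaving requires all of them to let go, and a released chain can rebind before it escapes the layer, so dissociation should be slow and probably not a single exponential. At pH 7.4, the chain is largely ionized and strongly hydrated, with few hydrogen-bond donors left. The neutral brush offers no electrostatic attraction and tends to exclude it.

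The brush thickness deserves a moment's thought. A 60 nm dry layer might swell to roughly 120–200 nm, comparable to the depth that SPR senses, so polymer near its outer edge will count for less than polymer near the gold. To erase the contrast, however, substantial binding would have to be hidden at pH 7.4 alone. Both sets have the same neutral brush, whose swelling before binding should be similar at either pH, and much of it lies within the sensing field. Thickness therefore affects conversion of signal to absolute mass, but it won't change the ranking.

Equilibrate each sensor in its running buffer and adjust the polymer solutions to the same pH, since phosphate buffers poorly at 4.0. Compare the corrected six-minute responses at matched concentrations. Between injections on the acidic set, a pH 7.4 rinse should release the remaining PMAA and restore the baseline.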